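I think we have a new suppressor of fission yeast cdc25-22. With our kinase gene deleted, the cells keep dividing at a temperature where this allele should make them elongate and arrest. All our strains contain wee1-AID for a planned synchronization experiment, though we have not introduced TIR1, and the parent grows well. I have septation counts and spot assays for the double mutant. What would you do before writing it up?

Find out whether wee1-AID is doing the rescuing. Even without TIR1, a degron can leave as little as a tenth of the protein. Reduced Wee1 could permit good growth in the parent while relieving cdc25-22 arrest, so sharing the tag does not cancel its effect.

Blot stage-matched tagged and untagged cells with an antibody against Wee1 itself. Then score division in cdc25-22 and the double mutant, each with and without the tag, and subtract single from double within each background. Give the kinase deletion sole credit only for rescue that remains with untagged Wee1.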